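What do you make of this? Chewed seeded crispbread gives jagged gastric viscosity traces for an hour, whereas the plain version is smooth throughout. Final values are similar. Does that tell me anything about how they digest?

On its own, it says little about digestion. The jaggedness is most likely seeds or their fragments catching between paddle and wall. Similar final values suggest similar bulk thickness, but don't show that starch or protein was digested equally.

If the spikes fade after an hour, there are three plausible reasons:

- The seeds may have settled or floated out of the paddle's path, in which case a brief fast stir should bring the spikes back.
- Clumps of seed and crumb may have fallen apart, which would show as less coarse material on sieving. How long the spikes last is then a rough guide to disintegration time.
- The fragments may have softened enough to slip past, leaving a similar amount of softer residue.

Check the plain version too, since an intact bolus riding on the paddle can also give a smooth trace. If you find one, rerun both with three thin vertical wall baffles, about 1 mm clear of the paddle, to break it up, checking that seeds don't jam them.

Stop replicate runs at about 10 and 90 minutes, rinse through a 1 mm sieve, then inspect, dry and weigh what remains. Also run plain crispbread with the equivalent seeds added after chewing. If that reproduces the spikes, the seeds alone explain them.

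Compare the curves using a rolling median of about 30 seconds, since spikes inflate a mean, and keep the raw traces. To compare digestion itself, add an intestinal stage and measure sugar release per gram of starch, as seeds displace some flour. Look for whole seeds in the residue too, because they tend to keep their fat and protein locked away.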